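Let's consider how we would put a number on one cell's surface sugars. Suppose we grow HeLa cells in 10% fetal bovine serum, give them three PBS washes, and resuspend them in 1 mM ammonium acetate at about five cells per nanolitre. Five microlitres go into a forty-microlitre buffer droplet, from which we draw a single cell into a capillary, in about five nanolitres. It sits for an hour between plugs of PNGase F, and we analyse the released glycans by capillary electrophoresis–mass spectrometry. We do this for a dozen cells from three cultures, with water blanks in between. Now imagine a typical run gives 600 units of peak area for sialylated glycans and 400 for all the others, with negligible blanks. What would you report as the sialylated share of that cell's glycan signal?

Your peak areas give 600 out of 1,000, so the question is whether that signal belongs to the cell. Water blanks cannot tell you about the liquid drawn in with it, and serum glycoproteins are heavily sialylated, so I would estimate their contribution first.

Your medium contains roughly 4 mg/ml of serum protein. If each wash leaves 1 to 2% behind, three washes and the ninefold droplet dilution leave roughly 2 to 20 femtograms in five nanolitres. A HeLa cell probably carries picograms of surface glycoprotein. Free serum carryover would need to be tens to hundreds of times greater to matter, so I would dismiss it.

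Material from neighbouring cells deserves more thought. The droplet holds about 0.55 cells per nanolitre, so your plug contains the liquid associated with nearly three cells. If they shed 1 to 2% of their accessible glycoprotein, that adds roughly 3 to 6% to the signal and shifts the share by only a point or two. A large shift would require extensive release of material with a quite different composition. Most of these glycoproteins are anchored in membranes, so that is less likely in a fresh suspension, and a cell-free plug from the same droplet would check it.

The 1 mM buffer is also very hypotonic, so cells may swell and become leaky during handling or the hour's digestion. This could expose internal high-mannose glycans, although these lie behind further membranes and PNGase F works slowly on folded proteins. I would check dye exclusion under those conditions before calling the profile exclusively surface-derived.

I would report 60% as the sialylated share of that cell's detected, PNGase F-released N-glycan signal. Keep it labelled as a peak-area share, because sialylated and neutral glycans ionise differently and the molar fraction need not be the same.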